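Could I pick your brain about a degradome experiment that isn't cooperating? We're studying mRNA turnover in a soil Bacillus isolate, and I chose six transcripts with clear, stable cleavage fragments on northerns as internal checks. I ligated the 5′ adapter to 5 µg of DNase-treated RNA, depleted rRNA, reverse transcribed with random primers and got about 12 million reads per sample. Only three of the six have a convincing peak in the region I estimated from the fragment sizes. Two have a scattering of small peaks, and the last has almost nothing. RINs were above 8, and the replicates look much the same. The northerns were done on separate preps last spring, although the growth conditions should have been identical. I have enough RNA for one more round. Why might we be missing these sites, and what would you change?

My first suspicion is that the missing fragments lack a ligatable 5′ monophosphate. Upstream fragments can retain the original triphosphate, and some nucleases leave hydroxyls. Alternatively, structure may block ligation, or the fragments may be absent from these preps. Scattered peaks could be genuine ragged cutting.

First, inspect the whole transcripts for peaks and coverage, since northern sizes are approximate. Then blot a little of the current RNA with 5′ and 3′ probes. If the fragments have gone, regrow before sequencing.

If they remain, split the RNA into untreated, RppH-treated and T4 polynucleotide kinase-treated libraries. Denature before ligation, and use an adapter with randomised 3′ bases and 15% PEG 8000. Save some RNA for primer extension, which bypasses ligation. Upstream fragments will need 3′ RACE to locate the cut.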